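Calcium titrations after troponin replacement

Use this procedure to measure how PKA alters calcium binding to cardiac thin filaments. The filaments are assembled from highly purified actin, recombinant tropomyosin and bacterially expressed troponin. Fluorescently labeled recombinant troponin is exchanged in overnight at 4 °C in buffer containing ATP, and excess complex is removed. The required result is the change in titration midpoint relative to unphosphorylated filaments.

Overnight exchange can leave substantial phosphorylation in freshly skinned muscle, which contains native phosphoprotein and probably active kinases. Filaments built from these purified components have neither source, so they need no phosphatase treatment.

1. Split the batch in two so that both halves share the same labeling.
2. Incubate one half with PKA and the other with vehicle, matching ATP and timing to isolate the enzyme's effect.
3. Confirm by Phos-tag that PKA worked, because incomplete phosphorylation understates the change.
4. Titrate both and subtract the vehicle midpoint, which is a valid unphosphorylated reference.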